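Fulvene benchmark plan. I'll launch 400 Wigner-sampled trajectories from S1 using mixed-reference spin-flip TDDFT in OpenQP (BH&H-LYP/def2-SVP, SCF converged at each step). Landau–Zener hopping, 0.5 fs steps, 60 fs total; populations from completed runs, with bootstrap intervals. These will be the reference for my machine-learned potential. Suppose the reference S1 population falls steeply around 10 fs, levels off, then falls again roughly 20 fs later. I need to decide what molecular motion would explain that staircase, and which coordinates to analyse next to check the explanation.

The staircase most likely comes from coherent stretching of the exocyclic C=CH2 bond, coupled to ring bond alternation, carrying the ensemble repeatedly to the sloped S1/S0 intersection. Analyse that bond length first, then the ring bond lengths and methylene torsion.

Excitation weakens the exocyclic double bond, so the trajectories begin stretching it roughly in phase. They reach the near-planar crossing region after about half a vibration, giving the drop near 10 fs. The survivors swing back, the gap reopens and the population levels off, possibly with some hops back to S1. Their next approach gives the second drop. A 20 fs recurrence corresponds to roughly 1,700 cm⁻¹, on the scale of a carbon–carbon stretch, while methylene twisting is too slow to set that rhythm.

Could the 0.5 fs step destabilise runs and bias the completed set? Even the fastest motion, C–H stretching with a period of about 11 fs, gets over 20 steps per cycle, and the carbon stretch gets about 40. With a converged SCF and only 120 steps per run, that is adequate, so the step can stay.

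Plot the C=CH2 length and S1–S0 gap against time for trajectories on S1, marking downward and upward hops. The explanation predicts two bursts of downward hops at long bond lengths, small gaps and modest twist. Strongly twisted hops at shorter bond lengths would instead indicate the peaked part of the seam.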